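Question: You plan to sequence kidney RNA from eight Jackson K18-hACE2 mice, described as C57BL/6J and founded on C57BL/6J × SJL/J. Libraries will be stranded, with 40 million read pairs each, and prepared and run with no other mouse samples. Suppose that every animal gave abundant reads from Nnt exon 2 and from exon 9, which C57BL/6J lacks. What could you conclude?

Model answer: Cross-contamination is an unlikely explanation, as no other mouse samples accompany these. The result is surprising only if a description of a once-mixed line is read as a genotype. Ancestral variants can pass down for generations without any change in that description.

Here SJL/J offers a probable source of intact Nnt. Believing the label would mean dismissing real reads and misclassifying all eight mice as deficient.

Each animal would have at least one intact allele, so none would be pure C57BL/6J. The reads would not identify the donor strain, establish zygosity or give the frequency in current supplier stock. K18-hACE2 mice cannot be presumed deleted, whether bought from Jackson or backcrossed locally. I would record these eight as carriers, expect full-length NNT on a blot, determine zygosity by PCR for both alleles, and test each mouse in the next shipment afresh.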